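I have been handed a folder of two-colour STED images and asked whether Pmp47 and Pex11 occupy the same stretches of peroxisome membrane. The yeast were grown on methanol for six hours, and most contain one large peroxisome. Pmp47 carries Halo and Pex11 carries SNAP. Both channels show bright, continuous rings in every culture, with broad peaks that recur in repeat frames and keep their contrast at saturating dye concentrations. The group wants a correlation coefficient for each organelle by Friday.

My first question is whether each channel gives me a real intensity profile. With a scarce protein, partial labelling and the small STED spot leave a few chance dots, and that noise drags the correlation towards zero. In that case I would keep Halo and STED for the membrane marker and ask for a GFP fusion of the partner, recorded confocally.

Here, though, both proteins form bright, continuous rings. The recurring peaks tell me that photon noise is small. Repeat frames alone would not expose incomplete labelling, but the unbroken signal at saturating dye shows that I am not sampling a handful of molecules. Neither channel is sparse, so moving one to confocal would only sacrifice resolution.

I will use the dual STED images as they are. After checking registration, I will trace each Pmp47 ring, sample both intensities along it, and calculate Pearson's r. I will compare the distribution with that from circularly shifted profiles, report the intensities alongside it, and keep organelle sizes comparable between cultures.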